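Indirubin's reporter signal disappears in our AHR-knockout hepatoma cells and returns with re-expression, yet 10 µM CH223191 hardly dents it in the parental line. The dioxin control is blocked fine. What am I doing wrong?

Probably nothing. CH223191 is a ligand-selective antagonist: it blocks dioxin and related halogenated compounds well, but can be much weaker against several other agonists, including indirubin, even in large molar excess. How much escapes varies between labs and assays, so check it in your cells with the plate described below. Your knockout and rescue are strong evidence that the signal needs AHR, and the dioxin control shows that the antagonist works.

If you also want a pharmacological block, I would proceed in this order.

1. Switch to GNF351, which antagonises a broader range of ligands. Try 0.1, 0.3 and 1 µM, added an hour before indirubin and left in throughout. Keep dioxin as the positive control and match DMSO across wells, ideally at 0.2% or less.

2. Check that you aren't saturating the receptor, since excess agonist will outcompete either antagonist. Indirubin is very potent, especially at human AHR, so run a curve from about 10 pM to 1 µM and choose a concentration giving 50 to 80% of the maximum.

3. Read at four to six hours. Indirubin is cleared by the CYP1 enzymes it induces, so overnight measurements mix receptor activity with metabolism.

One plate should separate selectivity from saturation. Run the indirubin curve with vehicle, 10 µM CH223191 and 1 µM GNF351, including antagonist-only wells and a parallel viability measurement. A clear rightward shift with GNF351 alone points to ligand selectivity. If CH223191 also works at the lower indirubin concentrations, your original dose was contributing. I wouldn't push CH223191 much higher, because solubility and off-target effects start to complicate the result.

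Should GNF351 disappoint, try 6,2',4'-trimethoxyflavone at around 10 µM, checking for agonism on its own. StemRegenin 1 is another option in human cells, but is poor against mouse AHR.

You can also rest the conclusion on the genetics, ideally with endogenous CYP1A1 mRNA measured in the parental, knockout and rescued cells. Report the CH223191 result alongside it, with the dioxin control, and explain that an agonist can resist this antagonist and still need AHR.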